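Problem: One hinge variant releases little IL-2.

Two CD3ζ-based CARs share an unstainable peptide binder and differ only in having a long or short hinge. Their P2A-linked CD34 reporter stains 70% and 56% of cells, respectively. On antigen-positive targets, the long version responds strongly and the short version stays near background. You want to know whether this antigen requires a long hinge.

Most people would match CD34-positive counts and repeat the assay. However, one construct can make the reporter while accumulating almost no CAR, and extra cells cannot fix that.

First, blot equal amounts of reduced lysate for cytoplasmic CD3ζ, alongside untransduced cells. Look for an additional band above the endogenous 16 kDa chain. Match counts only if CAR signal, divided by loading control and CD34-positive fraction, is comparable. If the band is faint or absent, sequence the plasmid and retest without the reporter before blaming hinge length. A strong band does not prove surface display.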